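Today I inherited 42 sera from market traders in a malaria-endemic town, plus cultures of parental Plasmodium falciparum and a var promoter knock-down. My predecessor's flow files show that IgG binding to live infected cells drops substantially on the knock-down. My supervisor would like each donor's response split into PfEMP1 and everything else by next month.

Can I call whatever remains "everything else"? Probably not, since lingering PfEMP1 may make that remainder about twice its true size.

Lacking an SBP1 knockout, I'll shave the knock-down with TPCK-treated trypsin at 10 µg/mL, 37 °C, for 15 minutes, then quench, wash and stain. Staying low should spare RIFINs, which reportedly go at 1 mg/mL. Using background-subtracted values, my PfEMP1 fraction becomes (mock parental − shaved knock-down)/mock parental.

The case for lingering PfEMP1 is indirect, and resistant variants would escape digestion, so I'll first check that both lines plateau together as I titrate up to that dose.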